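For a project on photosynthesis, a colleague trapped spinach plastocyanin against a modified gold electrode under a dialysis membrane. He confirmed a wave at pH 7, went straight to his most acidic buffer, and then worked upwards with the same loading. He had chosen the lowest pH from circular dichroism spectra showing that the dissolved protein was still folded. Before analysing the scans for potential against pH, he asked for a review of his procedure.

A voltammetric wave reports only protein that can exchange electrons with the electrode, and solution spectra cannot guarantee that ability. Acid can abolish it permanently, apparently by reshaping protein that remains on the surface. His first acid step may therefore have affected every later scan. This does not happen to all proteins, and the mechanism is unproven, so he needs to test plastocyanin on this particular coating.

He should begin again by securing the essential measurements at pH 7. He should then lower the pH in small increments, preparing a fresh electrode and loading for each value and bringing each back to pH 7. Dividing the closing baseline-subtracted peak area by the opening one gives the recovery. A loading put through the same exchanges entirely at pH 7 shows what handling alone costs. Recovery well short of that marks the limit.

A collapsed wave may never come back. Its remnant should not be assigned a midpoint, and an unrecovered loading should be discarded.

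To trace any failure, he should record both circular dichroism and visible absorption in the offending buffer. Keeping the membrane on rules out escape, while adding salt, say 200 mM NaCl, tests for a reversible charge effect. If the spectra are normal and the wave stays absent, suspicion falls on the surface. Surface infrared spectra can then distinguish missing protein from altered protein, although reorientation also shifts bands, so he must interpret them with the voltammetry.

For more acidic conditions, he can try premixing plastocyanin with an equimolar redox partner that tolerates the surface, trapping both and scanning slowly, around 2 mV/s. The controls are each protein alone, a non-partner and a redox-inactive variant. A mediated peak would demonstrate electron transfer, but its position depends on kinetics, so it does not belong on his midpoint plot.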